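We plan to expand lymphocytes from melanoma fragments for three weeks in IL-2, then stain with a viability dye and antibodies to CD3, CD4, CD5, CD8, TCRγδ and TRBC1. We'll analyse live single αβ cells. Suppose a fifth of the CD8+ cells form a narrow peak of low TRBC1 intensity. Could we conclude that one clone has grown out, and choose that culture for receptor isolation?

Dead cells binding antibody are the familiar worry in long cultures, but your viability gate deals with those.

I'm more concerned that the population would be both discovered and declared uniform using one signal. Anything picked for a narrow range of intensity will have a narrow range of intensity. When that range lies between positive and negative, you don't even know that its members share the thing being stained.

Your peak could thus contain many unrelated T cells. In clinical specimens, TRBC1 staining by itself often yields spurious dim subsets, including in benign samples. Why is unknown, and whether it happens in expanded cultures needs checking. If it does, you could spend your isolation effort looking for a dominant receptor that isn't there.

That peak alone would be indeterminate for clonality. Restain with TRBC1 and TRBC2 together, define the population by other markers, and acquire at least 200 events in it. Over 85% of one isoform would support restriction, provided polyclonal cells cultured alongside separate into two clear populations. If no other marker distinguishes the subset, sequence the TCR rearrangements of the CD8+ fraction, and choose the culture only if a correspondingly abundant clonotype appears.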